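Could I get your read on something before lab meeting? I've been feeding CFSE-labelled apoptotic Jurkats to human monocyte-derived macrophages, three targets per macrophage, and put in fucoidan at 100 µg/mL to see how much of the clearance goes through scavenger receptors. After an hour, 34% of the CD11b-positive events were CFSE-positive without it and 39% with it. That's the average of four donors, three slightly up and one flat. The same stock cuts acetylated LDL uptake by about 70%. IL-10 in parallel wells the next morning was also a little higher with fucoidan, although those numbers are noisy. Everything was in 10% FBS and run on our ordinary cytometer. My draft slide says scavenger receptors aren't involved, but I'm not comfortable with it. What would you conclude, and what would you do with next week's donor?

I'd change the slide to "Fucoidan did not reduce target association in 10% FBS (four donors)." The acetylated LDL result shows that your stock works against a soluble ligand, which doesn't guarantee competition at a cell contact. Fucoidan also mainly blocks class A receptors, leaving others such as CD36 untested. I wouldn't interpret the small rise or the IL-10, since fucoidan or contaminating endotoxin can stimulate macrophages directly.

My main concern is that your cytometer counts bound and engulfed Jurkats alike, so reduced engulfment could be hidden by targets stuck to the surface. Next is redundancy: serum supplies protein S, which supports MerTK-mediated uptake and could make scavenger receptors dispensable. An hour at 3:1 may also be near the plateau, hiding a slower rate.

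Next week, compare vehicle and fucoidan in both 10% FBS and serum-free medium, pretreating for 30 minutes and keeping the inhibitor present. Label the Jurkats with pHrodo Red as well as CFSE, wash them free of serum, and read duplicates at 20 and 60 minutes. Include cytochalasin D at about 5 µM in each medium to set the binding-only gate. Without pHrodo, stain for CD3 after harvest, checking that your apoptotic Jurkats still stain well. CFSE-positive, CD3-negative macrophages then give a conservative measure of engulfment. If cells are short, drop the 20-minute point.

If fucoidan lowers internalisation while total CFSE positivity holds, binding was masking the effect. Its long, charged chains might even bridge cells, so if binding rises, check whether it still does with cytochalasin present. Inhibition only without serum suggests redundancy, and inhibition only at 20 minutes suggests slower uptake. If nothing changes and cytochalasin works, fucoidan-sensitive receptors are probably dispensable under these conditions. Confirm that in two more donors, then try blocking antibodies against CD36 and MerTK with isotype controls.

Before lab meeting, check your existing files for CFSE intensity within the positive gate, since percentages can miss a drop in targets per macrophage.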